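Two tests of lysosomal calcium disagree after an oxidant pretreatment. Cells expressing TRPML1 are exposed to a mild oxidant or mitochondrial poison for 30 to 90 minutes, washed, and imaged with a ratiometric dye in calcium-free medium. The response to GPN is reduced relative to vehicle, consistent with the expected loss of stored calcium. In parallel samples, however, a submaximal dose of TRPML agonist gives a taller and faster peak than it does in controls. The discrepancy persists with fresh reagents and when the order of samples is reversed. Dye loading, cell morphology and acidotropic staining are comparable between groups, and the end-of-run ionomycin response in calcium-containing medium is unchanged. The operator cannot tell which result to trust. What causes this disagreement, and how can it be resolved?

Both results are probably right. Oxidants persistently sensitize TRPML1, so leak during pretreatment can shrink the store while a submaximal agonist releases the remainder faster, even with overexpression. GPN roughly reports content, whereas the agonist peak also reflects channel gating.

1. Run an agonist dose response and compare initial slopes and integrated signals. Sensitization predicts a leftward shift, with less total release at saturation.
2. Include ML-SI3 during pretreatment only, then wash and give GPN. Recovery implicates TRPML1 leak. Oxidant-activated channels may need about 50 µM.
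3. Pretreat with 5 mM N-acetylcysteine present. Both responses should move toward vehicle if oxidation is responsible.
4. Repeat both tests after thapsigargin, because GPN can also release ER calcium, and ionomycin in calcium-containing medium does not test stores.
5. Add FCCP with oligomycin acutely to both groups. If the agonist peaks converge, impaired mitochondrial buffering contributed.

If doubt remains, lysosomal patch clamp measures gating directly. Expect larger basal currents if TRPML1 is overexpressed.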